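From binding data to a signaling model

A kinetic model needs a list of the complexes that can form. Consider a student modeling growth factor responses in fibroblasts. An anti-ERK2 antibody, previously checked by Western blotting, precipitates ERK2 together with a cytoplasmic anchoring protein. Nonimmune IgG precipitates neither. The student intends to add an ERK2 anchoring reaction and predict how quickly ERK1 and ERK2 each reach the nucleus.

The prediction depends on which kinase carried the anchor. Antibodies selective for denatured ERK2 may also capture native ERK1, an error that IgG controls miss. Before writing the reaction, repeat the precipitation in wild-type and ERK2-knockout lysates, probing input, IgG and IP lanes for both kinases and the anchor. Loss of ERK1 and anchor from the knockout precipitate, but not its input, shows that recovery depends on ERK2. Persistence of both above IgG leaves the assignment unresolved. Separate pulldowns of comparably expressed tagged kinases then show which reactions to include.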